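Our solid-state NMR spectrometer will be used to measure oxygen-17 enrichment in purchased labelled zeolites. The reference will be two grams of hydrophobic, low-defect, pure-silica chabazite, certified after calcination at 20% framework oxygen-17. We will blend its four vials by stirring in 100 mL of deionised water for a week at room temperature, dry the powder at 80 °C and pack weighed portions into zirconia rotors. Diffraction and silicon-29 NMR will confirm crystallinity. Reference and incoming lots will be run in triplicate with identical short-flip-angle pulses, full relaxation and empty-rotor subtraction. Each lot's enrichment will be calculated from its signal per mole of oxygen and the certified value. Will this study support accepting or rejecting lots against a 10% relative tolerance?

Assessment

Every lot's result scales with the reference, so will it still contain 20% oxygen-17 when it reaches the rotor? Pure-silica chabazite is hydrophobic and barely dissolves, but keeping a structure is different from keeping its atoms. Siloxane bonds can open by hydrolysis and close again with oxygen from water, and zeolite frameworks can exchange oxygen this way at room temperature. Having few defects and no aluminium should slow that, yet some silanols and some water entry remain, and a week is long.

How much would matter? Two grams of silica contain about 0.067 mol of oxygen, while 100 mL of water contains about 5.6 mol, over eighty times more, at only 0.04% oxygen-17. Any label that leaves is effectively gone. If a tenth of the framework oxygen exchanged, the reference would fall to 18%, and every lot would read about 11% too high. That alone exceeds the tolerance, allowing deficient lots to pass.

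Would the checks notice? Diffraction and routine silicon-29 spectra would show the same intact framework after an isotope swap. Triplicates would share the bias, and the certificate describes the powder before soaking.

Could water remaining after drying distort the measurement instead? Its oxygen-17 content is tiny, and a hydrophobic reference holds little mass as water. What about the rotor or quadrupolar effects? Natural oxygen-17 in zirconia is handled by subtraction, while short pulses and full relaxation make the central-transition intensities comparable. These errors look small beside the tolerance.

As written, I would not rely on this study to accept or reject lots. I cannot predict the exchange rate for this particular powder, but I consider a loss of several percent or more a serious risk, and nothing planned would reveal it. Blend the four vials dry and store the reference dry, which costs almost nothing and keeps the certificate applicable. With that change, I expect the comparison to support the 10% tolerance.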